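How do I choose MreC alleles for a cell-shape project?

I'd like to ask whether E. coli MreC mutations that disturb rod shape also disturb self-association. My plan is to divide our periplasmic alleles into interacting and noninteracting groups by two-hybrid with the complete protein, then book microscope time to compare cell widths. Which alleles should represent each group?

Fix the sorting first, because your width comparison inherits any mistakes in it. Complete MreC fusions give a wild-type readout for some alleles that lose signal as isolated domains. Those would enter your interacting group, and you could wrongly conclude that their shape defects have nothing to do with self-association.

Sort with T18 and T25 fusions to residues 33–367, both mutated and neither exported from the cytoplasm. Compare them in BTH101 against wild-type and vector-only pairs.

A negative could still be an unstable or misfolded fragment. Use a western blot to look for degradation, then examine the allele in full-length MreC whose only cysteine is L108C. Recheck the shape phenotype there, as it often fails to carry over. Crosslink cells with 200 µM bismaleimidoethane for 15 minutes on ice, quench with 28 mM β-mercaptoethanol, and compare dimer fractions with the L108C parent. Describe weak crosslinkers as having altered association or conformation.

For imaging, choose stable, domain-negative alleles that crosslink poorly, and set them against alleles whose domains stay positive.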